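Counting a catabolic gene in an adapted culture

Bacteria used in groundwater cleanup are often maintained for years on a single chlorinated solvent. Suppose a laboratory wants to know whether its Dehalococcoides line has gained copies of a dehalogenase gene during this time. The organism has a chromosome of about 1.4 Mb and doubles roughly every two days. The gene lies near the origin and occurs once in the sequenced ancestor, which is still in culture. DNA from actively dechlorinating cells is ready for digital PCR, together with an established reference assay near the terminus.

A quick division of target by reference could report gene amplification where none has occurred. Cells partway through replication hold two copies of early-replicated genes and only one of the terminus. An unduplicated gene can thus read roughly 1.3–1.7, as though about half the population had gained a copy.

For steady exponential growth, the single-copy ratio is 2^[(C/τ)(x_reference − x_target)]. Here C is replication time, τ is doubling time, and x is fractional distance from origin to terminus. Neither a small genome nor a long τ guarantees a small C/τ, because forks may move slowly. Estimates based on fast-growing species can therefore badly understate the effect. Its size is poorly documented in slow growers and must be measured.

The most important step is to choose a single-copy reference within about 10 kb of the target, so that both replicate at nearly the same moment. It must lie outside the segment suspected of duplication, or the two will rise together. Duplex the assays, calculate λ = −ln(negative partitions/total partitions) for each channel, and report λ_target/λ_neighbor.

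Next, run the same duplex on replicate cultures of the ancestor at a matching growth stage. These define the single-copy baseline, provisionally about 1.0–1.2, and its scatter, which widens when DNA is scarce.

Then measure neighbor/terminus in both lines. The ancestor's value reveals the bias due to position alone. Any target/terminus result that is retained should be divided by neighbor/terminus from the same extract. Avoid a standing correction factor, because bias may change between harvests, and do not presume that old cultures are free of it.

A target/neighbor ratio at baseline, together with similarly elevated neighbor/terminus ratios in both lines, supports one copy. A reproducible excess in target/neighbor suggests additional copies, while an excess in neighbor/terminus confined to the adapted line could mean a larger duplication or different growth. Confirm the structure by PCR across the locus or by sequencing.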